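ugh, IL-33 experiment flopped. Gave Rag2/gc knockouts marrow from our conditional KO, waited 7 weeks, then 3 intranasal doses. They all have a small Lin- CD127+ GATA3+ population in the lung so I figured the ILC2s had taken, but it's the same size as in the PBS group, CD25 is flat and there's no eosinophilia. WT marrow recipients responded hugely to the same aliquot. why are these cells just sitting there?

My bet is that they're leftover host cells, and your KO marrow made few or no ILC2s. Rag2/gc lungs can retain a few immature Lin- CD127+ GATA3+ cells that lack CD25 and the IL-33 receptor ST2, which would explain the flat response. They also lack the common gamma chain, so they can't use IL-2 or IL-7 to expand. Here are the possibilities, likeliest first.

1. If they're host cells, untransplanted Rag2/gc mice, matched for any sublethal conditioning, should have similar numbers per lung. Check that first, since not every colony shows this background. Count only ST2+ CD25+ cells clearly above those controls as donor ILC2s. Unless you used a congenic marker, confirm by sorting on surface markers and genotyping Il2rg and your floxed locus.

2. The KO graft may have failed altogether. Compare B and T cells with the WT recipients, which your existing files may allow. If they're low, repeat with fresh marrow, around 5 million cells.

3. They could be donor ILC2s that can't respond. Check ST2 and deletion, bearing in mind that your KO could itself lower ST2 and CD25. Then culture sorted cells with IL-2 and IL-7, with or without IL-33, for three to five days and measure IL-5 and IL-13. A response to PMA/ionomycin but not IL-33 suggests a signaling defect.

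Your IL-33 is clearly fine. Next time, use donors and hosts with different CD45 alleles, bleed at four weeks for engraftment, and give IL-33 to a no-marrow group too. If the graft took but donor ILC2s are missing, this flop may be your developmental phenotype, so look at marrow ILC2 precursors as well.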